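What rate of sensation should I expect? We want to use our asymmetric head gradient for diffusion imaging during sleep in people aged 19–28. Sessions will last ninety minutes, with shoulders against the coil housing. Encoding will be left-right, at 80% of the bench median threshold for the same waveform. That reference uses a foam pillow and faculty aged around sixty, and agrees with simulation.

Your percentage has a denominator taken from different people in a different posture. A margin of that sort protects you only while the shift between reference and use is smaller than the margin itself.

Your sleepers are much younger than the faculty, and lie as deep as anyone can. Heads on the pillow probably lie farther out. Both differences lower your threshold relative to the reference, so your 80% could be above the true median. I would be prepared for many participants, possibly most, to feel it on the nose or forehead, and for lost sleep data.

I can't give an exact rate, because the evidence is from one coil. But the left-right threshold can be roughly a third lower in the scanner despite agreement with simulation and smaller gaps on other axes. Age affects it most, and each centimeter footward adds about 20 mT/m.

Before booking nights, measure that axis in the scanner in 20–30 awake people aged 19–28. Use your RF coil and sleeping position, checking glabella offset on localizers. Fit felt versus not felt by logistic regression, retaining those who never feel anything, and read your expected rate from that curve.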